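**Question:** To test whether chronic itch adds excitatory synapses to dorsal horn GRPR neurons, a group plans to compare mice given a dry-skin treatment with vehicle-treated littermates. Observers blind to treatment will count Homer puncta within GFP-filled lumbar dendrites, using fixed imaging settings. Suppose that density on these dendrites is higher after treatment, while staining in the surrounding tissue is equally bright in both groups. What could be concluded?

**Model answer:** The design equates visible puncta with synapses, and its only evidence of good detection comes from other cells. Where a marker is faint on the cells of interest, the count can rise either because structures are added or because existing ones become visible.

The group could therefore report synapse formation when old synapses had merely gained Homer signal. Whether itch has that effect is unknown. The result establishes an increase in detectable Homer puncta, from a baseline that underestimates synapse number.

That baseline is low because many excitatory synapses on GRPR neurons have little detectable Homer, even amid brightly stained neighbours and with normal Homer1 mRNA. The weakness is unexplained.

Both groups should receive Cre-dependent PSD95-tagRFP virus together with the GFP vector (about 5 × 10⁹ and 2.6 × 10⁸ genome copies in 300 nl), roughly 18 days before perfusion. Because PSD95 overexpression can itself change synapse number, each needs fill-only controls for spine density. The observers should then compare tagRFP puncta on doubly expressing dendrites, co-staining some sections to see whether treatment changes the proportion lacking Homer.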